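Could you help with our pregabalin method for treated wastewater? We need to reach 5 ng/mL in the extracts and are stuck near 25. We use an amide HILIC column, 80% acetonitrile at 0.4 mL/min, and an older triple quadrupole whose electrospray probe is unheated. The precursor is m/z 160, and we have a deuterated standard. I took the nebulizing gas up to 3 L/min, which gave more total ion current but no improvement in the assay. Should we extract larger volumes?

Spend a day on the source first. Your high gas and LC flows may be moving pregabalin into its acetonitrile adduct at m/z 201, which your transition misses. Evidence for this comes from a different amine on one instrument model, so begin by checking.

1. Inject a strong standard through the column in full scan. Record absolute intensities at 160 and 201, then repeat at lower nebulizing gas and LC flows.
2. Try 75% acetonitrile with 10 mM ammonium bicarbonate at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and a desolvation line at 280 °C, where your hardware allows.
3. If 201 still dominates, adopt it as your precursor. This is the likeliest large gain, possibly severalfold, because further drying may never recover 160.
4. Select two skeletal fragments. The solvent loss 201 → 160 is less selective.
5. Move the deuterated precursor up by 41 too, freeze the settings, and calibrate on area ratios.
6. Compare slopes, matrix factors and sample concentrations wherever both precursors are measurable. Calibrate down to 5 ng/mL and confirm accuracy within ±20% and CV no greater than 20% there.

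Keep 160 if it proves better in wastewater extracts.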